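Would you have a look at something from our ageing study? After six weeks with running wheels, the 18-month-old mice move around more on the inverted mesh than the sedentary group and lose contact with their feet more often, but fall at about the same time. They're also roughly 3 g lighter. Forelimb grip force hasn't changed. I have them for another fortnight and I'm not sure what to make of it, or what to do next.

Most likely the runners are simply more active on the mesh, and lose contact more often because they take more steps. A mouse that clings in one place has few chances to slip, so I wouldn't read this as worse coordination. Unchanged grip force is also unsurprising, since wheel running mainly trains endurance.

The hang time is harder to interpret. Being 3 g lighter should help them, but moving around is tiring and creates chances to fall, so the two may cancel out. Compare hang time with weight as a covariate, bearing in mind that the weight loss is itself probably an effect of running. For now, you have no clear evidence that they are either stronger or weaker.

Start by rescoring any videos blind, counting steps, time spent moving and slips per step, and separating true slips from deliberate reaches. Count hanging by the forepaws alone separately too, since capable climbers do this, though in old mice it could also be weakness, so check it against the beam test below. Similar slip rates would mean that activity explains the difference. A higher rate would make me suspect tiredness from the night's running or sore feet, so inspect their pads and claws and see whether the slips cluster late in the trial.

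In the first week, film a repeat with three trials at least 15 minutes apart, after locking the wheels for 24 hours. Add a beam test, which makes every mouse cover the same distance. Two training days followed by testing on 12 mm and 6 mm beams should do, although heavy old mice may need wider ones. An accelerating rotarod is a reasonable substitute, but it favours lighter animals.

In the second week, I'd acclimatise them to a treadmill and run a graded endurance test, where a benefit is most likely to show. Otherwise keep the wheels available, and log running distances if you can, since old mice vary greatly. If the study ends in tissue collection, weigh the fat pads and hindlimb muscles to see what was lost, and freeze muscle for citrate synthase activity as a check on training.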